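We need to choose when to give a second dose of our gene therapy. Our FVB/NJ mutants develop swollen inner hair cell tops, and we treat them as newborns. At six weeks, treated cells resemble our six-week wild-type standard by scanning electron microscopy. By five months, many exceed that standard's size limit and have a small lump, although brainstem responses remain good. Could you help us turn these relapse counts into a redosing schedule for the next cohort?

Your five-month animals are being judged by a six-week standard. Healthy FVB/NJ mice can show enlarged, knobbed cuticular plates from around four months, so even a permanent cure could produce your apparent relapse. A schedule fitted to these counts might simply follow normal aging. Establish whether the benefit fades before choosing a date.

1. Collect wild-type FVB/NJ mice alongside treated and untreated mutants at every sampling age, starting with five months. This matters most. The normal change has been described in only one colony, without a firm onset or size, so you cannot borrow a correction factor.

2. Rescore at matching cochlear locations and a constant viewing angle. Log surface area and lumps as separate features, with limits taken from wild types of each age. If your old limit fails many older wild types, discard it for that age.

3. Send radial sections for transmission electron microscopy, because older normal cells and swollen mutant cells can look alike from above. An unbroken, evenly dense plate supports lasting rescue, even if it overhangs. Fragmentation or displacement toward the cell edge, with the apex pushing into the scala media, supports relapse.

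4. Seek confocal confirmation. Actin and spectrin should cover the plate except where the kinocilium stood, with microtubules around the rim. Microtubule-filled central gaps signal remodeling. Test this on older wild types first, as it is documented only in mice aged two months or less.

5. Work out separate plate and bundle fractions, each as affected cells over cells inspected, and plot them against amplitude loss at the corresponding frequency. Preserved hearing alone cannot prove that plates stayed normal.

Then subtract the wild-type abnormal fraction from the treated fraction at each age. If that excess rises and the interiors confirm disease, test redosing ahead of the rise. If it stays near zero and the interiors are intact, these data give no reason for a second dose.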